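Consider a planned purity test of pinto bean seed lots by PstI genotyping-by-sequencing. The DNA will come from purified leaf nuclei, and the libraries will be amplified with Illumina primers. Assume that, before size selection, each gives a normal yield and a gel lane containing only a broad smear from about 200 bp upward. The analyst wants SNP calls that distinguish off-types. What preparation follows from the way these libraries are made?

A library reflects the templates entering PCR. Total bean leaf extracts include mitochondrial DNA, which can give PstI libraries a dominant product near 90 bp. For those libraries, it follows that one depletes organelle DNA, pairing this with 72°C annealing and extension and 200 to 500 bp selection.

Here the input is purified nuclei, and the unselected libraries amplify normally without a short band. There is therefore nothing to suppress. Keep the existing protocol, pool equal molar amounts, sequence, and compare the SNP calls with the reference variety.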